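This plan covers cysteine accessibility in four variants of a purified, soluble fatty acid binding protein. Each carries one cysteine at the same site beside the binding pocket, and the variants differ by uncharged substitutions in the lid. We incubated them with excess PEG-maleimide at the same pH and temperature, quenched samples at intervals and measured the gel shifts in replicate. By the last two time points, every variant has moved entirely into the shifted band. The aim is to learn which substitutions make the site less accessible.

We will read slower labelling as lower accessibility. For every lane, we will subtract background and calculate f = shifted/(shifted + unshifted). Each time course will be fitted to f = 1 − exp(−kt), and we will inspect the residuals to confirm that one rate describes it. We will report each variant's k with a confidence interval from the replicates, and rank the variants by it.

Comparing raw fractions becomes unsafe when each construct has its own ceiling on labelling. This happens with stalled nascent chains, where even cysteines outside the ribosome react only partly, and compaction has to be judged from where labelling drops below each chain's plateau. Our proteins all reach complete modification. They therefore share one ceiling, and a smaller fraction at an early time reflects a slower reaction. No variant-specific normalisation or additional cysteine positions are needed.

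The variant with the smallest k will be reported as having the least accessible site, on the usual assumption that the substitutions leave the thiol's intrinsic reactivity similar. The conclusion will apply to this site alone.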